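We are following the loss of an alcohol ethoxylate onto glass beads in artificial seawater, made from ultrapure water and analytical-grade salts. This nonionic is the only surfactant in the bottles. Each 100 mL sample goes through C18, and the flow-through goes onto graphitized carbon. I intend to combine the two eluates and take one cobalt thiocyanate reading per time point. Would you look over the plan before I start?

Your plan is sound, so combine the eluates. Pooling causes trouble when a sample contains several surfactant classes, because the cartridges partly separate compounds that interfere in dye assays. Once reunited, anionics mask cationics, and cationics inflate the cobalt thiocyanate reading of nonionics. Your bottles contain a single nonionic in clean salt solution, so neither interference can arise. Both cartridges recover some of your compound, and combining their eluates puts more of it into one measurement.

Elute each cartridge with 8 mL of acetonitrile, pool the eluates, and dry them under nitrogen. Redissolve the residue in a measured 4 mL of ultrapure water and assay 1.5 mL against standards of the same ethoxylate. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards. The bottle concentration is C × 4 mL/100 mL.

Pool your procedural blank in the same way. Include a bead-free standard in artificial seawater, so that extraction losses are not mistaken for adsorption.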